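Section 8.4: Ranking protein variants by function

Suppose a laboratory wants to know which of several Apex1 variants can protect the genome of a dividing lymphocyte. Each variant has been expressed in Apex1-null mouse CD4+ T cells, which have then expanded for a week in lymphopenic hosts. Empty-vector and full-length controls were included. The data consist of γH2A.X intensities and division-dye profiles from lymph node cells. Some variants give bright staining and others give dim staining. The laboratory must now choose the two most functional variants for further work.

The ranking depends on knowing what a rescued cell looks like. Normal T cells stain intensely for γH2A.X as they proliferate, because the mark reflects signaling during replication and repair. Apex1-null cells are expected to stain weakly despite carrying far more lesions. They lack the enzyme that incises abasic sites, they cycle poorly, and many die. Choosing the dimmest samples would therefore tend to select the least functional variants. The better candidates restore both bright staining and division.

A defensible ranking is built in stages. First, anchor the scale with naive and activated wild-type cells. Next, co-transfer each dye-labeled test population with an equal number of congenically distinct wild-type cells, and harvest between days five and nine. For every host, calculate:

R = test-cell γH2A.X intensity ÷ wild-type γH2A.X intensity

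Empty vector should give R below one, and rescue should move R toward one. Recalculate within gates matched for division and DNA content. Loss of the difference suggests a cycling effect, whereas persistence favors altered repair signaling.

Genome protection must then be measured directly. Sort by genotype and division number on days four to five, and assay abasic sites with an aldehyde-reactive probe, paying most attention to cells past their second division. Assess annexin V and cleaved caspase-3 near day five. Include full-length and redox-dead Apex1, which should rescue, and endonuclease-dead Apex1, which should fail. Advance the two variants that best clear lesions and restore proliferation and survival.

This expectation rests on sparse evidence from mouse lymph nodes, and findings differ among laboratories. Verify that the empty-vector control really falls below the full-length control before ranking anything. The scale cannot simply be reused for other cell types, drug-induced damage or later repair enzymes, whose loss can leave breaks open and raise the signal.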